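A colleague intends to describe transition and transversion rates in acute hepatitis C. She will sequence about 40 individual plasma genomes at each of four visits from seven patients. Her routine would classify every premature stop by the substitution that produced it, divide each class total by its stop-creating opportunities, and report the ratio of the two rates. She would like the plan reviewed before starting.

The denominators are appropriate, but the totals may count some mutations repeatedly. A patient with acute hepatitis C can show the same stop in multiple genomes over time. Given her depth and normal polymerase fidelity, those copies probably share an origin. All would fall in one class, and because stops are scarce, they could shift the ratio substantially.

She should first inspect flanking bases for editing signatures, especially at tryptophan codons with G-to-A changes. Editing hotspots yield independent repeats, so merging them would erase real transitions. Those sites need their own rate, with merging reserved for demonstrably related copies.

Other repeats should count once per patient across visits, provided they occur in only that patient and far outnumber the chance expectation, which is genomes sequenced times that particular substitution's usual rate. Repeats failing this test belong in a separate analysis.

Since a gain in accuracy has yet to be demonstrated, readers should see both versions. I recommend proceeding with these changes and tabulating merged and unmerged rates for each class.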